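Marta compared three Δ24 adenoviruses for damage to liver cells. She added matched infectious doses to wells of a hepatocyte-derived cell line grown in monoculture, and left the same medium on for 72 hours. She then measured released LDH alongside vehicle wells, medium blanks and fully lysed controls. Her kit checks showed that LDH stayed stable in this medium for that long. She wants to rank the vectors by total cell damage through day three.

Most people would compare the endpoint readings directly, and that is right here.

A lone late measurement becomes misleading when these vectors are injected intravenously into mice. Capsid-associated death of Kupffer cells, the liver's macrophages, can bring an early enzyme rise that clears from the blood within days. Injury linked to viral gene expression may follow. Such animals need bleeding at about 12 hours and at 48–72 hours.

Marta's monoculture contains no Kupffer cells. It also has no circulation to remove enzyme, and her unchanged medium retains LDH released at any point. An earlier sample is unnecessary for measuring total damage.

She should subtract the blanks and calculate percent cytotoxicity as 100 × (treated − vehicle) / (fully lysed − vehicle). She can then compare vectors across independent experiments by one-way ANOVA with Tukey's test.

Her ranking will describe this cell line. If the project moves into mice, where findings vary among laboratories, she should check the timing with a vehicle-controlled pilot. The present analysis can go ahead as planned.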